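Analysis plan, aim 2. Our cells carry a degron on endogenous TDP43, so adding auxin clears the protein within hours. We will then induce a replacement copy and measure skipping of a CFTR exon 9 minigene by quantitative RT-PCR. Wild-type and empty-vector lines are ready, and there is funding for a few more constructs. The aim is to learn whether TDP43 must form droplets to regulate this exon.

Most people would first replace every aromatic in the disordered domain while sparing the conserved helix. That also removes two flanking tryptophans, which support skipping although droplets form without them, so poor rescue would falsely implicate condensation. We will instead change only the C-terminal disordered phenylalanines to serine, keeping the tryptophans, tyrosine and helix. This blocks condensation and largely preserves splicing. A separate construct will alter just the tryptophans. After confirming which variants condense, we will compare skipping at matched protein levels. Rescue by one noncondensing variant will count against a requirement, even if broader mutants fail.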